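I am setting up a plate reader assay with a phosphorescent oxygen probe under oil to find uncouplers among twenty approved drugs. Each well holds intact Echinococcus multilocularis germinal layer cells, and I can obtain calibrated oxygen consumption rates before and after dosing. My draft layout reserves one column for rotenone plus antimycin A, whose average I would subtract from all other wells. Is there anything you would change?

Test that column against vehicle first, using stocks proven on mammalian cells. Limited evidence suggests that these parasite cells can resist both inhibitors yet respond to uncouplers, so your subtraction could remove real mitochondrial respiration. If the rate does not drop, abandon the correction. Pretreat with oligomycin, then score each well as (rate after drug − rate before drug) / rate before drug, making sure the denominator comfortably exceeds cell-free background. Compare scores with DMSO and FCCP wells, and accept hits only if TMRE staining also shows reduced membrane potential.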